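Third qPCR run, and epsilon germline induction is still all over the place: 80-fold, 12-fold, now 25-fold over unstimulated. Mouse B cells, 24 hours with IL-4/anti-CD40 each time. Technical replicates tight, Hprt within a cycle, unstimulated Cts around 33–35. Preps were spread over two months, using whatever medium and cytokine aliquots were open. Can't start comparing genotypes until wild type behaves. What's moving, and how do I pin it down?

Most likely your denominator is moving. At Cts of 33 to 35, unstimulated epsilon germline transcript is near the limit of reliable quantification, and that two-cycle spread alone can change fold induction fourfold. Your whole range, 12 to 80, is under three cycles. Tight technical replicates don't exclude small differences in baseline activation or background between preps.

You can check this today by calculating epsilon Ct minus Hprt Ct for just the stimulated samples. If those agree within about a cycle, your wild type is already behaving. Report stimulated expression relative to Hprt, and keep unstimulated cells as a qualitative control. Check melt curves and the no-RT and no-template wells too, since primer dimers or contamination can contribute at those Cts.

If the stimulated values also move, suspect the reagents. IL-4 losing activity in open aliquots comes first, followed by differences in serum lot or medium age, then anti-CD40. Make single-use IL-4 aliquots with carrier protein at −80°C, reserve one lot each of FBS and antibody, and add fresh 50 µM 2-mercaptoethanol. Titrate IL-4 once and work on the plateau, often around 10 to 25 ng/mL with 1 µg/mL anti-CD40. If the old bottles survive, testing them on one prep, swapping one component at a time, should identify the culprit.

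For the next run, prepare three age- and sex-matched wild types on the same day by CD43 depletion, check purity, and plate at 0.5 million cells per mL from one stimulation mix. Harvest at exactly 24 hours, treat the RNA with DNase and reverse transcribe equal amounts together. Include your three old stimulated RNAs, because if they now agree, the variation came from the RT or qPCR runs.

Once the new wild types fall within about twofold, start the genotypes. Process littermate controls alongside mutants in every batch, put a pooled stimulated cDNA on every plate, and analyze delta Ct values with experiment day as a blocking factor.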